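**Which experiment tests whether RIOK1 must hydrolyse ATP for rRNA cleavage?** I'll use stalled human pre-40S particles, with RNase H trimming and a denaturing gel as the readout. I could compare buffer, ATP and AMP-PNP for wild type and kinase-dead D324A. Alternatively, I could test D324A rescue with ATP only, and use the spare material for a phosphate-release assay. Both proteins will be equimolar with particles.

**Best answer**

Most people would worry about separating RNAs only a few nucleotides apart, but your trimming takes care of that.

I'd question using a point mutant to stand for total absence of activity. Crippling an enzyme often leaves some function, and a response with a low requirement carries on. LKB1 K78I, another supposedly dead kinase, restores tumour sensitivity to immunotherapy, probably because it remains slightly active.

With one RIOK1 per particle, your requirement could be a single reaction per enzyme. The second design might show good rescue and little phosphate, persuading you that catalysis is irrelevant without having tested it.

D324A apparently can split ATP: on matured 40S, its active site seems to contain ADP and a phospho-aspartate. The defect is probably product release, so your phosphate assay could overlook the very event in question.

Take the first design. Start at 1 mM nucleotide for an hour, and compare mature/(mature + precursor) against buffer. Expect non-hydrolysable AMP-PNP to stimulate slightly less than ATP, and rest any argument that binding suffices on that comparison.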